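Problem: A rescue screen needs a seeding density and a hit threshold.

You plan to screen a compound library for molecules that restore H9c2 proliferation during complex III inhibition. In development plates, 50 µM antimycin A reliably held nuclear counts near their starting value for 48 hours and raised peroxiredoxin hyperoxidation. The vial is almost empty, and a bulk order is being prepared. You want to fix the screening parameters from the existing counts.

Likely difficulty: The gap between treated and vehicle wells may mostly vanish with the new order. Antimycin lots that give equal hyperoxidation can differ sharply in whether they arrest H9c2 cells, even at saturating doses. Reliable plates from one vial do not show that there is a complex III arrest to rescue.

Action: Hold the order and save the remaining material. Pilot it against two other lots, covering at least two suppliers and including the lot you would buy. Run a dose series of each with vehicle in every experiment, and verify that respiration stays inhibited for 48 hours. Expect replacements to give denser, possibly near-control wells, so seed lightly enough for unchecked growth to remain subconfluent. Compare EdU labeling and doublings, log2(final/initial nuclei), for each lot.

Decision: Set thresholds with the purchased lot only if all inhibiting lots arrest growth, preferably with myxothiazol agreeing. If cells divide through sustained inhibition, redesign the screen, since hits might merely counter a peculiarity of the old vial. Whether lower doses remove such differences is unknown, so check your dose series.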